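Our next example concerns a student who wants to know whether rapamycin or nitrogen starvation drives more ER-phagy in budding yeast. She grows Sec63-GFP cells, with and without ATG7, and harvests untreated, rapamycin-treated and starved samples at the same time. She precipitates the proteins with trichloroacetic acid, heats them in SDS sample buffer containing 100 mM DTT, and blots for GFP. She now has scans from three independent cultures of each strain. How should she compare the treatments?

Remember what has to happen before you see free GFP. The reporter must travel to the vacuole, and proteases must then cut it. When living cells are treated with DTT, that second event can be inhibited. The blot then understates delivery, possibly enough to reverse a ranking against starvation, and you would need to image delivery instead.

So look at where her DTT comes in. It is in the sample buffer. The cells were already dead, and their proteases had been stopped with acid. It cannot have changed how much reporter they cleaved while alive. Rapamycin and starvation both leave the vacuole able to digest its cargo, so she can use the ordinary cleavage calculation.

First, she chooses an exposure in which neither band is saturated, since a saturated fusion band would exaggerate the fraction cleaved.

Second, she measures free GFP and full-length Sec63-GFP in each lane and subtracts local background from both.

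Third, she calculates free GFP / (free GFP + full-length protein). Because both bands come from one lane, modest loading differences cancel.

Fourth, she subtracts the untreated fraction for the same starting culture. That leaves the increase attributable to each treatment.

Fifth, she examines the cells lacking ATG7. The increase should largely disappear in them if it reflects macroautophagy. If it persists, she needs to find the source of that fragment before interpreting it.

Finally, she plots the increases for all three cultures and reports the mean paired difference between treatments with its confidence interval. If one treatment gives a clearly larger increase, she calls it the stronger inducer of ER-phagy for this reporter, dose and harvest time. If the difference is lost in the variation between cultures, she says so. The scans she already has are the right data for her question.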